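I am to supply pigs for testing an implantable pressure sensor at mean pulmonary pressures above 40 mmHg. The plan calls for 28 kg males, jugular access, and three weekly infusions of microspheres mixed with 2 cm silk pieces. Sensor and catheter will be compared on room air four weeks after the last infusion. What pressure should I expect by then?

I am relying on the bloodstream to place an obstruction. Anything carried down a branching network travels until it no longer fits, so small objects close twigs and leave the trunks free to feed other routes.

My beads and snippets are small, and the lung has plenty of spare routes. This mixture is known to give only mild hypertension, so I should expect less than 40 mmHg, leaving the sensor untested in the range we care about. Raising the dose could bring on acute right ventricular failure without fixing that.

Long silk alone makes lasting plugs in the large arteries, probably by tangling. I will drop the beads and flush in 15 cm strands of size 0 silk, singly with saline, expecting 15–30 per session. I will treat left, right, then left at weekly intervals, sparing the right cranial lobe. The sessions end once mean pressure passes 40, 45 and 50 mmHg respectively, or sooner for falling output, mean systemic pressure below 60 mmHg or complete occlusion. The evidence is thin and some pigs may die, but on that plan I can expect about 50 mmHg on testing day.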